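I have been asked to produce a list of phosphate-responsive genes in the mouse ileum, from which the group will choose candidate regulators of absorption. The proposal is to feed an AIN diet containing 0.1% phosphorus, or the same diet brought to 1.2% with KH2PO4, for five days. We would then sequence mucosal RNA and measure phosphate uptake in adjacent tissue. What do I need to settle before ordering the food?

First, I need a third diet, high in phosphate but at the control's pH. KH2PO4 delivers acid too, so any acid-responsive genes would land on my list, and a chloride salt control would not expose them.

I'll add 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram of the low-phosphorus base, aiming for pH 7.2, and compare identically prepared water slurries of all three foods. That blend contributes nearly 2% potassium, so I must allow for it and the sodium across the formulations. Feeding and collection times will be identical.

The uptake measurement needs the same care. In rats, dihydrogen salt diets can push uptake up, against expectation, whereas jejunal vesicles show no rise with all diets at pH 7.2. If acidity is behind that rise, my candidates could be regulators of a response to acid. But labs disagree in their findings, and mouse ileum may behave differently, so I'll pilot the three diets together, measuring ileal uptake and expression.

I'll call a gene phosphate-responsive only if its change holds with pH matched. The rest go down as responses to the KH2PO4 diet.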